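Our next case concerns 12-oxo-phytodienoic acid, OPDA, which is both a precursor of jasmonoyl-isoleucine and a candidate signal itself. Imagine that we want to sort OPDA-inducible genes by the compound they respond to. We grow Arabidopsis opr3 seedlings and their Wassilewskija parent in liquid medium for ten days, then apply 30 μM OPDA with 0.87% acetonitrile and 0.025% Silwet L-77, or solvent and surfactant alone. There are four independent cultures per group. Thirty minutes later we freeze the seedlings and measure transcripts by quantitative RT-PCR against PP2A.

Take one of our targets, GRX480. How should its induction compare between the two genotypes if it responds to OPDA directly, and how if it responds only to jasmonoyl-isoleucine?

I start from the block: OPR3 reduces OPDA on the main route to jasmonic acid, so both genotypes receive OPDA, but only the parent converts it efficiently to jasmonoyl-isoleucine.

If I ended up misclassifying GRX480 with clean vehicle controls and steady PP2A, the unseen step would be jasmonoyl-isoleucine forming in the mutant. That is possible, because OPDA can bypass OPR3 through 4,5-didehydrojasmonate and OPR2, and this intronic insertion allele can yield some functional transcript under certain conditions. To fool me, though, the leak would have to support nearly parental induction within 30 minutes. The bypass is inefficient, and I would roughly expect a few percent to a tenth of parental hormone levels over so short a period. That could give residual induction, but matching the parent would require a gene that saturates at very little hormone.

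I also wonder whether lower resting jasmonate signalling in opr3 reduces basal GRX480. A halved baseline would double the apparent fold induction, so I would compare PP2A-normalised levels as well as ratios to each genotype's vehicle.

If GRX480 responds directly to OPDA, I expect similar induction in both genotypes, perhaps somewhat stronger in opr3 because less OPDA is consumed. If it responds only to jasmonoyl-isoleucine, I expect clear induction in Wassilewskija and much weaker or no induction in opr3. The comparison should distinguish these, provided I don't read a small residual response as direct OPDA signalling. Measuring jasmonoyl-isoleucine in the same tissue would help interpret an intermediate result.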